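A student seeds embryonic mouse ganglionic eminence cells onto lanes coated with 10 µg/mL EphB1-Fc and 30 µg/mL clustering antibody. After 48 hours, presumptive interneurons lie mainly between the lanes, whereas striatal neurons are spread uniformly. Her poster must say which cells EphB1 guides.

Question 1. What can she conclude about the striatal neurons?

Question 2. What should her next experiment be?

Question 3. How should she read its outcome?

Answer 1. Stopping one population can require more cue than repelling another, so she cannot yet call the striatal neurons unresponsive.

Answer 2. She should test fivefold more EphB1-Fc, 50 µg/mL with 80 µg/mL antibody, beside her original dose, with matched Fc controls for both.

Answer 3. For each population, she divides on-lane density by the sum of on-lane and off-lane densities. Striatal values above 0.5, with controls near 0.5, show accumulation, although arrest needs a motility check. Two doses cannot pinpoint the threshold, which remains unknown.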